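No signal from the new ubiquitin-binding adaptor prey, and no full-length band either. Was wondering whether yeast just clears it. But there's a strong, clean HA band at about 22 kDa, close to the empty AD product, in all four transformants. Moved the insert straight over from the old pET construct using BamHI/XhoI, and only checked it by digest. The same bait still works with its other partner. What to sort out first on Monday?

Check the reading frame at the AD/insert junction first. BamHI sits in different frames in different vectors, so a direct transfer from pET can digest perfectly yet hit a stop just after the HA tag. That fits a strong band near empty AD size in all four transformants much better than clearance does.

1. Assemble the expected plasmid in your sequence software and translate from the AD through the insert. See whether it predicts about 22 kDa.
2. Send the prep you transformed for whole-plasmid sequencing. This also catches an early stop mutation or empty vector.
3. If the frame is wrong, order primers that restore it, include a stop codon and reclone. The pET version may have relied on the vector's stop after a C-terminal His tag. If the prep is empty or mutated, sequence another clone.
4. Retransform and blot beside empty AD, expecting roughly 20 kDa plus your adaptor. Then repeat the interaction test with the working partner and an empty bait control.

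Only if the sequence is correct would I pursue proteolysis, since cleavage near the junction could leave a stable AD fragment. In that case, make a rapid TCA extract to limit breakdown during lysis, and try individual domains or a C-terminal AD fusion if the short band persists.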